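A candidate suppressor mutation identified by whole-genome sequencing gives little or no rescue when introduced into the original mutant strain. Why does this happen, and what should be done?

Usually the candidate is not the suppressor. It may be a hitchhiker or an adaptation to the culture conditions, which can recur in independent lines just as a suppressor does. The real cause is then another listed variant, or something short reads easily miss, such as an amplification or transposon insertion. Alternatively, the candidate may need a second mutation, or the reconstruction may be unfaithful, as when a deletion stands in for a gain-of-function allele.

The most informative test is to restore the ancestral allele in the suppressed strain. If suppression persists, look elsewhere. If it disappears, the candidate is necessary, and either it needs a partner or your reconstruction is faulty. Verify the exact allele in several independent constructs, then add the other variants. Measure the original defect directly, since growth can improve for unrelated reasons.

To find a missed cause, check the original locus for reversion, reanalyze the reads against the immediate parent for coverage changes and new junctions, and group mutations from independent lines by pathway. Suppression that fades without selection suggests an amplification or aneuploidy.

If that fails, backcross and sequence pooled suppressed and unsuppressed progeny, or use long reads where crosses aren't possible. When a selection also rewards improvement in normal cells, as picking from a swim-plate edge does, take a few wild-type lines through it and sequence them and their parent too. Genes mutated in both backgrounds are probably general adaptations.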